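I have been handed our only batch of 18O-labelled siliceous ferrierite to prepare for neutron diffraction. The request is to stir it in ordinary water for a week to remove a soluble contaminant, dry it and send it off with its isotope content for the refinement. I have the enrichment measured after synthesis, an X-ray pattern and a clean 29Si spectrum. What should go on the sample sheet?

Normally I would repeat the X-ray pattern and quote the old enrichment, but that pattern cannot reveal oxygen replacement. Even hydrophobic zeolites without detectable silanols exchange with liquid water as Si–O–Si bonds break and re-form, often leaving 29Si spectra barely altered. A week's stirring replaces roughly 10–50%, with ferrierite near the bottom. I expect about (1 − f) times the original enrichment, with exchanged fraction f near 0.1. That is only a rough guide, so I will keep the batch dry, wash and dry a small portion exactly as requested, and have its 18O content measured first.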